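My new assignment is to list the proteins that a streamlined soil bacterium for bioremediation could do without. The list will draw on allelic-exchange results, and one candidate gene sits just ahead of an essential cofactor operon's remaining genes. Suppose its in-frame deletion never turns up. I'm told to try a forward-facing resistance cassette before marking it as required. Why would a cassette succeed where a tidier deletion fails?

The cause is unsettled. A coding region might contain a promoter for the essential genes beyond it, so that deletion lowers their expression while the cassette's promoter sustains it. Or the unmarked mutant might be viable but too rare to find without selection, with a backward cassette failing through ordinary polarity. A forward cassette makes sense either way.

The behavior itself is simple to state. In P. aeruginosa, lbcA is dispensable and accepts co-oriented aacC1, yet resists in-frame deletion. I'm relying on bench experience at a lone locus, with no attempt counts, so for our organism it is a contingency to cover. Ignoring it could put an unnecessary protein on the required list.

I'll build both alleles, resolve them together without gentamicin, and PCR about 50 segregants each. If an in-frame mutant appears, I'll check downstream expression and use it. Failing that, I'll try the retained cassette, complementing with the candidate alone before assigning any defect to it. A verified mutant of either kind puts the protein on my dispensable list.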